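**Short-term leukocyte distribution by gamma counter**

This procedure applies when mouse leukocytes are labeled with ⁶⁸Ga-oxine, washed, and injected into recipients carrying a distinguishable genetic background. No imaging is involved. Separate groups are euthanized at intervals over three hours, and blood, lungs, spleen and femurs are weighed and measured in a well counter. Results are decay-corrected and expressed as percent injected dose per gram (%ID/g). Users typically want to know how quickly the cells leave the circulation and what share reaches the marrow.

Give recipients deferiprone, 26 mg/kg by gavage, 30 minutes before injecting the cells. Gallium released by dying leukocytes lingers in blood and enters bone, and a well counter records it exactly as it records gallium inside cells. Killed-cell and free-isotope controls can reveal this contribution, but removing it requires getting the metal excreted.

1. **Confirm that the animals are suitable.** Put dosing on the animal approval. Chelation may be inappropriate with impaired kidneys or iron-sensitive biology.
2. **Test the cells first.** Compare label retention in deferiprone and buffer at 30 minutes and three hours, alongside a detergent-lysed release control. Equal retention shows that live cells are not being stripped.
3. **Choose the drug by isotope.** Deferiprone works better for ⁶⁸Ga. For ⁸⁹Zr, use deferoxamine at 50 mg/kg intramuscularly, as it is poorly absorbed orally.
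4. **Dose ahead of the cells.** The drug must be present when release begins. In longer experiments, repeat it three times daily until the final measurement, because release continues.
5. **Include labeled-cell recipients without chelator at each time.** Their excess activity estimates the removable background. Lung values should be similar, while other organs may read somewhat lower with the drug.
6. **Run free ⁶⁸Ga with and without deferiprone.** Clearance is incomplete, and this pair shows how much escapes it.
7. **Check blood by donor-specific qPCR.** Calculate %ID/g = 100 × cells per gram ÷ cells injected. Divide the area under the counter's time curve by that under the qPCR curve, and look for a value near one. Correlation is inadequate because it ignores differences in scale.
8. **Put marrow and emptied femur in separate tubes.** This distinguishes marrow activity from mineral deposits. True homing should remain after chelation.

These doses have not been optimized and the evidence is limited, so pilot each new cell type. Do not report remaining counts as proof of viability, since phagocytes can retain labeled debris.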